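Anyone preparing urine for mass spectrometry would expect a general-purpose extraction cartridge to lose a little of everything. Apparently it can instead lose nearly all of certain phenolic or acidic compounds, possibly by binding them too firmly. I take from this that good overall recovery can conceal one component's disappearance.

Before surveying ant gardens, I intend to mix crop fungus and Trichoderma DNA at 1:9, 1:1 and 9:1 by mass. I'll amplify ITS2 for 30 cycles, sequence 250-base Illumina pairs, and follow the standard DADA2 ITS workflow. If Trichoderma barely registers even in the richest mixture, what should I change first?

Between input and result I also have a cleanup, and it will distort the mixture if its criterion tracks identity. DADA2 is my cartridge, with read quality deciding what emerges. Trichoderma's forward reads can turn unreliable near base 125, though the reason is unconfirmed. I could blame the primers for a genus that was sequenced and then discarded.

I'll first locate the loss by counting pairs before and after filtering and merging. Reads that collapse midway fail those steps, but trimming them individually beforehand recovers the genus. I'll therefore insert paired-end Trimmomatic, SLIDINGWINDOW:5:20, after primer removal, retain truncLen=0, and relearn the errors. Trichoderma should then follow the mixing ratios, although only roughly, given differences in genome size and ITS copy number.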